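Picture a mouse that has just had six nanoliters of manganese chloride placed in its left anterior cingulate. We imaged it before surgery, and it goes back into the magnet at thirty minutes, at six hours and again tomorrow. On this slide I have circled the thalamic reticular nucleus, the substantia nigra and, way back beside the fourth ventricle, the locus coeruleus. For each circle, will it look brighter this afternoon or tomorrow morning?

Many of you saved the locus coeruleus for tomorrow because it is so far away. But divide the path by the speed. Eight millimeters at around five millimeters an hour takes under two hours. By this afternoon, the journey is long over.

So ask who is still being supplied. The injection site will be nearly empty tomorrow, and its direct targets will be clearing manganese with little to replace it. Bet on this afternoon for both the reticular nucleus and the locus coeruleus. The nigra sits downstream of a heavily loaded striatum, which may keep feeding it, so bet on tomorrow there.

To settle the bet, align and normalize the scans. Divide each region's mean intensity by its thirty-minute value, subtract one and multiply by a hundred. Compare the two delays across mice, with animal as a random effect. Check that the source really faded, and inspect the ventricle for spillover.

The evidence for this rule is thin, and the relay explanation is tentative. Two delayed scans give you a direction, but cannot locate a peak or count synapses.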